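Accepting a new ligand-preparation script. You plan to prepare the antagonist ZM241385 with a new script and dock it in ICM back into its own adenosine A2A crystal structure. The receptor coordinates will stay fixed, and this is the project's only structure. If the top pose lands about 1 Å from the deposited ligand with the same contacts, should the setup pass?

The usual test is agreement with the crystal pose, and its weakness lies in choosing among reshaped pockets for screening. In A2A receptors refined around a ligand and screened with ICM, some well-matching models separate binders from nonbinders worse than the original crystal, while some mismatching ones do better.

Here the receptor never changes, and there are no models to choose among. You are verifying docking into one structure, which is exactly what pose agreement measures. Apply the customary limit of 2 Å heavy-atom root-mean-square deviation. At 1 Å with matching contacts, accept the setup.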